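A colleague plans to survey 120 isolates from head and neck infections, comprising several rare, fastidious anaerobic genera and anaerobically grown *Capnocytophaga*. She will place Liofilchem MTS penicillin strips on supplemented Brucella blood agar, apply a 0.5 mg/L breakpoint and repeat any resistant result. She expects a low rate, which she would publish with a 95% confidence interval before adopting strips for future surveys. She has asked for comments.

The plan checks the wrong isolates. In this kind of collection, strips miss about half of the penicillin resistance that agar dilution detects. Those isolates will be filed as susceptible and never looked at again, and the confidence interval will not allow for them. I recommend these changes.

1. Keep every isolate, and label the initial strip rate a probable underestimate.
2. Retest all strip-susceptible isolates by agar dilution. This is the change that matters most. The reference method is too laborious for daily work but manageable for a survey.
3. Pour Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, containing doubling dilutions of penicillin on both sides of 0.5 mg/L. Pour drug-free controls too.
4. Spot about 100,000 colony-forming units of each isolate and of the reference strains.
5. Incubate anaerobically at 35 °C for 48 hours, continuing to 96 hours if the drug-free controls grow poorly. Take the lowest concentration that inhibits growth as the MIC, and apply the same breakpoint.
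6. Add the newly resistant isolates to the strip-resistant ones and divide by 120. Doubling the strip rate is no substitute, because the gap varies by genus and may vary between laboratories.
7. Before using strips alone in later surveys, run both methods from one suspension with the same reading time, including known resistant isolates. Require at least 90% agreement in category and at least 90% within one doubling dilution, with no more than 3% of reference-resistant isolates missed. Divide misses by the resistant isolates, since using the whole collection flatters the strips.

If agar dilution were unavailable, a nitrocefin beta-lactamase test would be the first thing to try, though a negative result cannot exclude resistance.

She should go ahead with the retesting added, and decide whether resistance is uncommon from the resulting rate, stating how it was obtained.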